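**When an outcross hides a neuron**

When you outcross a Gal4 stock to label or manipulate identified neurons, the offspring may show fewer cell types than the homozygous parent. This happens with RRa-Gal4, usually described as a driver for the Drosophila motor neurons aCC and RP2. In third instar larvae at 25°C, one copy of the RRa-Gal4, UAS-mCD8-GFP chromosome labels essentially only aCC, on muscle 1. Two copies also label RP2, on muscles 2, 9 and 10. An ordinary outcross leaves one copy, so a manipulation could seem ineffective in RP2 when that neuron was barely targeted. Results differ between labs, so check your own stock.

**What the second copy changes**

RP2 becomes visible because of the extra copy of the whole chromosome, which doubles driver and reporter together. One copy probably supplies too little Gal4 to do much in third instar RP2. Alternatively, the second reporter may simply lift weak GFP above detection, so an unlabeled RP2 could still express your effector.

**Seeing and manipulating RP2**

To see RP2, dissect larvae with two copies of the whole driver-GFP chromosome, and expect labeling in each segment. To check your stock, rear one-copy and two-copy larvae in parallel vials, stain third instars for GFP and HRP, and count RP2-positive hemisegments at identical settings.

- If RP2 appears mainly with two copies, use homozygotes to label it.
- If it appears with one copy, your outcross is not aCC-only.
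- If it appears with neither, although aCC is labeled, homozygosity is not enough.

To manipulate RP2, first check that your knockdown or overexpression takes effect in that neuron in the final genotype. If it does not, the first thing to try is the effector with two driver copies, checking again because the gain may be only in visibility.

**Other stages, other stocks**

In stage 16 embryos and late first instars, the driver reaches both neurons, apparently even with one copy. A larva showing only aCC may therefore have had RP2 affected earlier. Don't assume that the copy-number effect carries over to second instars, other insertions, reporters or temperatures.

**When one copy is enough**

An ordinary outcross is enough to label and manipulate aCC in third instars. Score muscle 1 against a driver × w1118 control with matching driver and reporter dosage.

Keep the outcross for aCC. For third instar RP2, use two copies for labeling, and confirm that your manipulation reaches the neuron before trusting a negative result.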